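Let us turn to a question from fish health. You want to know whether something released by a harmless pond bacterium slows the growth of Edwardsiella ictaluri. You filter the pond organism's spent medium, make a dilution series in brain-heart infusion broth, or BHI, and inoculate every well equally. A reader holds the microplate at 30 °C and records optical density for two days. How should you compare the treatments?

Most people would subtract the blanks and compare growth rates, and here they would be right.

You may remember that this species can be awkward to count. On ordinary BHI agar it sometimes gives patches instead of colonies, probably because isolated cells succumb to peroxide, and catalase at 100 U/mL in the agar brings the colonies back. But ask what our instrument measures. It reads the cloudiness of a liquid. No cell has to found a colony on agar, and the organism grows well in BHI broth. We have no reason to change the medium.

So subtract the matching uninoculated blank from each well. Plot the natural logarithm of optical density against time, and fit a line through the exponential portion. Its slope is the growth rate. Compare each filtrate dilution with a control given the same volume of uninoculated medium, using at least three independent cultures. Finally, check pH and nutrient depletion before you credit a secreted inhibitor, since spent medium can slow growth in either way.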